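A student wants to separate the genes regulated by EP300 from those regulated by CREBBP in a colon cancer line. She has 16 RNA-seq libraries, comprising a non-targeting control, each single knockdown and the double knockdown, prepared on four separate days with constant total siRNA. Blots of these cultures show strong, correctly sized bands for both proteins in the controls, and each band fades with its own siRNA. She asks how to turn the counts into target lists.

Read counts arise by sampling transcripts, so a gene's expected count is its relative abundance multiplied by a library size factor. Knockdown changes that abundance through loss of the enzyme and through any unintended action of the siRNA.

When a line lacks the enzyme, only unintended effects and noise remain. That is the likely outcome for NSD1 in HepG2, where its mRNA is no more than about 1% of TBP. Here, both proteins are plainly present in the student's own cultures and fall on knockdown. All four arms are informative, and the usual analysis follows.

1. Remove genes with too few reads to model, and estimate size factors so that sequencing depth is not mistaken for regulation.

2. Let A equal 1 when EP300 siRNA is present and B equal 1 when CREBBP siRNA is present, with each 0 otherwise. Fold changes add on a log scale, giving log2(expected count) = log2(size factor) + baseline + day + aA + bB + cAB.

3. Fit this with a negative binomial model, because biological replicates vary more than read sampling alone predicts.

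4. Subtract the control's equation from each treatment's. The log2 fold change is a for EP300, b for CREBBP and a + b + c for the double knockdown.

5. Test these contrasts, controlling the false discovery rate at a chosen level such as 5%. The tests of a and b give the two candidate lists.

6. Test c to find departures from additivity. A gene that responds mainly to the double knockdown suggests that the enzymes cover for one another.

7. Blot H3K27ac against total H3 to assess loss of activity, and confirm key genes with independent siRNAs or rescue.

She can report the confirmed genes as dependent on each enzyme in this line, whether directly or indirectly.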